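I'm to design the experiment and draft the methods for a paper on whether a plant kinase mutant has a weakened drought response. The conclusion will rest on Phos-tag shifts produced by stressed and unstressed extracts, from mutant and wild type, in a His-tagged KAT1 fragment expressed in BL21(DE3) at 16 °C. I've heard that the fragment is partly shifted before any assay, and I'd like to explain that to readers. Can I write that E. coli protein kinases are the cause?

No, that claims too much. I can say firmly that the fragment, which lacks a kinase domain, comes out of E. coli with a slow band due at least in part to phosphate. But phosphatase sensitivity tells me what is attached, without telling me who attached it. Host kinases are one candidate beside a kinase-independent route, and the modified residue might even belong to the tag.

The drought conclusion depends more on measuring that band than on explaining it. A shared starting shift can't create a difference between lanes, but it inflates the apparent product and pulls stressed-to-unstressed ratios toward one. That would distort how much response I say the mutant retains.

I'll begin by running the preparation with and without alkaline phosphatase on a gel with 50 µM Phos-tag acrylamide and 100 µM MnCl₂, alongside an ordinary gel for loading. If slow material turns fast, I'll treat the whole batch for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂. To keep phosphatase out of the assay, I'll recapture the fragment on Ni-NTA and dialyze it. It remains a substrate for plant extracts after treatment.

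Each reaction will get 2 µg of that batch, 30 µg extract protein and 50 µM ATP for 3 hours at room temperature. In case some phosphate withstands the digestion, I'll include time-zero and no-extract samples.

I'll calculate the shifted fraction in each lane, subtract the time-zero fraction, and compare the stress-induced gain between genotypes across independent extracts. I can also show stressed normalized to unstressed, labelled as a relative response and not an amount added.

In the draft, I'll leave the source unassigned and write: "Because the fragment carries phosphate as purified from E. coli, it was treated with alkaline phosphatase, and phosphorylation was measured against a time-zero sample."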